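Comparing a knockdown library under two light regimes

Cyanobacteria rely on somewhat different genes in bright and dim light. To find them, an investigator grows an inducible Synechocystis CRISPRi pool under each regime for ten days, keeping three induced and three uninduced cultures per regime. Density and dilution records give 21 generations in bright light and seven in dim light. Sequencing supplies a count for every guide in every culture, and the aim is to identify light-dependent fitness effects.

Align the strains' estimated doublings across both regimes before testing any gene. Ideal exponential growth would make each log2 fold change three times larger after 21 generations than after seven, but real pools can depart from this rule. A hypothetical guide that stalls at −7 scores −1 per generation in dim light and −0.33 in bright light without any biological difference. Delayed knockdown distorts in the opposite direction. Neither replication nor a linear covariate reliably removes such errors.

To see whether alignment is needed, graph bright against dim fold changes and add a smooth curve. A straight line of slope three permits simple scaling. Anything else calls for the following procedure.

1. Express reads as counts per million. Within each regime, take a guide's uninduced mean as its baseline, b, and exclude guides with poor coverage.
2. For each induced abundance x, calculate n = m + log2((x + 0.5)/b), setting m to 21 or 7.
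3. Arrange these doublings in a single matrix, N, with a row per guide and six columns. Obtain n* from limma's normalizeBetweenArrays(N, method="cyclicloess").
4. Calculate b × 2^(n* − m), bring each column back to its original read total, and round. The uninduced counts stay as they were.
5. Redraw the graph, then fit ~ condition * exposure in DESeq2. If the slope is three, exposure is generations of induction (zero for uninduced cultures), centered and scaled. If it is near one, use an induction indicator, since generations would correct the data twice.
6. Test the interaction against a minimum effect, for example lfcThreshold=1 at adjusted P below 0.05. The threshold's meaning follows the exposure coding.

In a sound result, interactions scatter around zero however strong the depletion, and ribosomal genes seldom appear. Guides at the count floor under both regimes cannot be interpreted. Scores are relative, so actual growth rates require individual mutants.

The procedure has not been benchmarked. It presumes that most similarly depleted guides respond alike, and could therefore hide a widespread effect of light. Where possible, harvest at equal generation numbers.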